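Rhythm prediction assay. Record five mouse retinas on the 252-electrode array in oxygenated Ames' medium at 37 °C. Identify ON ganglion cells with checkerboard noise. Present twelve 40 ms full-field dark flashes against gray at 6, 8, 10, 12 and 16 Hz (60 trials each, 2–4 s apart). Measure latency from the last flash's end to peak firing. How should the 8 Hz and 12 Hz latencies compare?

The latency should be longer at 8 Hz than at 12 Hz, by roughly 40 ms, in those ON cells that give an omitted-stimulus response.

Such cells fire a burst after a periodic train of dark flashes stops, at an approximately constant delay from when the next flash was due. The period is 125 ms at 8 Hz and about 83 ms at 12 Hz. Since each flash lasts 40 ms, the missing flash would have begun 85 ms after the end of the last one at 8 Hz, and about 43 ms after it at 12 Hz. Adding the same response delay to both leaves a difference of about 42 ms. Measuring from the end of the flash subtracts the same 40 ms in each condition, so it does not affect the comparison.

The end of a dark flash is also a light increment, which raises the question of whether the peak could be an ordinary ON response. In cells that only report that increment, latency should change little with frequency. For this to obscure the comparison in rhythm-sensitive cells, though, the ordinary response would have to exceed the later burst. In these cells, responses to individual flashes are typically weak by the end of a fast train, and the burst after it dominates. Sixty trials per frequency should locate that peak well enough to resolve a 40 ms shift. Not every ON cell behaves this way, so compare latencies within cells and report the fraction showing the burst in each of the five retinas.

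Across all five frequencies, latency plotted against period should rise with a slope near one, from the shortest latency at 16 Hz to the longest at 6 Hz.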